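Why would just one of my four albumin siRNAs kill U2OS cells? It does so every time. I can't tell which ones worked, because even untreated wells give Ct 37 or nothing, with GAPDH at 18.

That siRNA is almost certainly killing through an off-target effect. Albumin is a liver gene, and Ct 37 or nothing against GAPDH at 18 means your U2OS cells essentially don't express it. There is no knockdown to measure, and loss of albumin can't plausibly explain the deaths.

- The likeliest cause is seed-mediated silencing. Bases 2 to 8 of the guide can repress many transcripts as a microRNA would, and some seeds reproducibly hit survival genes. A longer accidental match to one essential gene is also possible, so BLAST both strands, although that won't reveal seed effects. The fix is to use a different sequence.
- The tube may be too concentrated or contaminated. Check its absorbance at 260 nm and, if it matters, test a fresh synthesis.
- The sequence may trigger an innate immune response, which is less likely with a standard short duplex. Induction of IFIT1 at 24 hours would point to this, and a chemically modified version usually helps.

I would simply drop that siRNA and keep it out of any pool. If you need the explanation, order its C911 control, in which bases 9 to 11 are replaced by their complements. This preserves the seed but disrupts cleavage of the intended target, so continued killing supports a seed effect, particularly if IFIT1 stays flat.

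To find out which siRNAs work, use HepG2 or Huh7 cells, which make abundant albumin. Reverse transfect at 1 and 10 nM with non-targeting and GAPDH siRNA controls, then run qPCR at 48 hours. Untreated cells will also confirm that your primers work. For protein, use a human-specific ELISA on the medium, changed a day before collection, so that bovine albumin and previously secreted protein don't confuse the result.

If albumin was meant as an irrelevant negative control in U2OS, the three harmless siRNAs may serve, although a validated non-targeting siRNA is the more usual choice.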